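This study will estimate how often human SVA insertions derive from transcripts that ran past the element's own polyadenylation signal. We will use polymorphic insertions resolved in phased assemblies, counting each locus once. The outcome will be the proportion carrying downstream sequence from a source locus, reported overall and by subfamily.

The numerator depends directly on which segments we retain. Although the median 3′ transduction in such data is around 250 bp, some are only 9 bp, and longer ones can have several reference matches. Requiring 30 bp and unique placement would lower the estimate by an unknown amount.

**Detection.** Each insertion, with 500 bp of flank per side, will be aligned to its subfamily consensus and inspected manually. All additional non-poly(A) 3′ sequence within its target-site duplications (TSDs) will be recorded.

**Short segments.** Candidate sources will come from GRCh38, T2T-CHM13 and our insertion set, selected on SVA similarity with the segment masked. Segments below 30 bp will be aligned to the sequence immediately after the candidates' tails, where their TSDs lie.

**Threshold.** Tail substitutions are common and could mimic the shortest transductions. We will therefore repeat the comparison with equally many unrelated SVA tails. The cutoff will be the shortest length at which source matches clearly exceed unrelated matches. If there is no excess, these segments will stay outside the confirmed count.

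**Multiple matches.** Parts of longer segments will be mapped separately, because one transduction can combine several loci. After filtering by percent identity, we will exclude as origins all hits followed by poly(A) or enclosed with an SVA in one TSD pair. We will prefer hits present at the corresponding chimpanzee locus and label remaining ties ambiguous.

**Source assignment.** We will search beside mapped origins and confirm sources by finding their TSD in the segment. Excluded SVA copies remain eligible as immediate sources. About a sixth of transduction carriers can be expected to lack a recoverable source, so a clear longer transduction will count without one.

**Reporting.** We will give the proportion both with and without short calls. The primary estimate will include longer transductions, even those of ambiguous origin, plus short calls that meet the threshold.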